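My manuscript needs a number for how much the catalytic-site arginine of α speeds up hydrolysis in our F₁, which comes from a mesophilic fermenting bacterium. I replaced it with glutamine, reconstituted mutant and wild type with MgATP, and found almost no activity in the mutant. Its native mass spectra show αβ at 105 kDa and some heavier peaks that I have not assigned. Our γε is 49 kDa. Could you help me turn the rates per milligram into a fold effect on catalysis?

Assign those heavier peaks before dividing any rates. Your ratio describes catalysis only if both samples contain complete enzyme. This substitution can allow pairs and α₂β₂γε to form while leaving no detectable full ring, because the last pair appears to be the most easily disturbed. The evidence is slim and laboratories do not all agree, so test it with your construct.

First, reconstitute both proteins side by side with ATP, ADP, ATPγS, AMP-PNP and no nucleotide. Use three parts α, three parts β and one part γε on a molar basis, with 2 mM each of nucleotide and MgCl₂, for one hour at 4 °C. Do not rely on wild type in AMP-PNP as an assembled but idle control. That analogue can cause the same shortfall, even where ADP and ATPγS work.

Second, calculate 49 + 105n kDa, making sure tags are included. The rungs are 154, 259 and 364 kDa. For LILBID, divide each by charges one to five, and add positions for loss of ε.

Third, acquire under mild conditions, keeping nucleotide and magnesium in the ammonium acetate so that the complexes hold together.

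Fourth, find the highest rung for every combination of protein and nucleotide. This is the deciding step. A mutant ceiling of 259 kDa is meaningful only if wild type with ATP displays 364 kDa at the same settings.

Fifth, look for the missing species by gel filtration, which weakened complexes may survive, and by adding δ, whose binding appears to require a full ring.

Sixth, benchmark activity against F₁ assembled in cells. Reconstituted wild type may itself be about two orders of magnitude slower, or worse, and incomplete assembly blurs rates per milligram.

If the mutant forms rings, report an approximate ratio adjusted for ring content. If it does not, report that no stable complete complex was detected and leave out the fold effect, because these rates cannot separate lost catalysis from lost assembly.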